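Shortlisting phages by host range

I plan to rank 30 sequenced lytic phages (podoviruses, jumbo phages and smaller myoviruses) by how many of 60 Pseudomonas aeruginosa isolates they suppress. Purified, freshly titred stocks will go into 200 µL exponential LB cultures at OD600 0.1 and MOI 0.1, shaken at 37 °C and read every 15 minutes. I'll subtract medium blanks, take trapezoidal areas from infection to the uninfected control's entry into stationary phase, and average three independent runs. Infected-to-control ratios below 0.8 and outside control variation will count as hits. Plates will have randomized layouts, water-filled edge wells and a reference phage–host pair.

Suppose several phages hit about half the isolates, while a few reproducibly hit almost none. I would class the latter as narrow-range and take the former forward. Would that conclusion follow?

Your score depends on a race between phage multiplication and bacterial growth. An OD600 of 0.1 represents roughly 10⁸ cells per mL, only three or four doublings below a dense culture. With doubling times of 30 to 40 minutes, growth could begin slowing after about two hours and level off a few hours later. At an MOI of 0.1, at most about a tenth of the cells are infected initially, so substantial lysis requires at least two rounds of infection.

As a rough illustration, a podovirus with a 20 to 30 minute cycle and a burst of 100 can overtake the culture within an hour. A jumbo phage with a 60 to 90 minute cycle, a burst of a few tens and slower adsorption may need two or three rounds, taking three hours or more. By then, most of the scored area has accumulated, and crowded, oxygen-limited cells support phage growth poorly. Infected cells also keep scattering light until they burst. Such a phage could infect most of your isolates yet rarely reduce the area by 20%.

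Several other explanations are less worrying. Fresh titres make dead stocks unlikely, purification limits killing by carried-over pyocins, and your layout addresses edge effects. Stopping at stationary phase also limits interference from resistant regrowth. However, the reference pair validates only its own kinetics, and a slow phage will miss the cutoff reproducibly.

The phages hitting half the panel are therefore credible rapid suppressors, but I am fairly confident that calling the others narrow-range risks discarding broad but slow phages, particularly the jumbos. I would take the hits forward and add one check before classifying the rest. Do their cultures lyse after the cutoff? Plaques cannot settle that, because phages that kill in liquid may plaque poorly. Instead, integrate from infection to 24 hours, well into stationary phase. If the reader ran that long, this needs only a recalculation. Otherwise, rerun the few low scorers on all 60 isolates with matched controls, keeping your 0.8 threshold. Regrowth is unlikely to erase a hit, since many hours of suppression still remove substantial area.

If many curves follow the control and then fall enough to score, the phage is broad but slow and belongs on your shortlist. If they are still falling at 24 hours, read for longer. If nearly all follow the control throughout, calling it narrow-range in this assay is justified.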